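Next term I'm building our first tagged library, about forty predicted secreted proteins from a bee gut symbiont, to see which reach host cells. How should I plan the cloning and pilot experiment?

I would pilot five candidates with a CyaA reporter before cloning all forty, since its cAMP readout needs no engineered host cells. HiBiT is better for cargo exported through Sec, but needs host cells expressing LgBiT.

First confirm that your symbiont maintains a broad-host-range plasmid (RSF1010 is a good start) and identify its secretion systems. These guide tag placement: C-terminal for type III or signal peptide proteins. For type IV, build both orientations and treat a negative from just one as inconclusive, since some substrates are delivered well only with C-terminal CyaA, although their signals usually lie at that end. Design Golden Gate inserts without stop codons so they fit vectors for either orientation, with the vector supplying the stop.

For the pilot, confirm expression by western, then try insect cells at MOIs of 10 and 100 for two and six hours, in triplicate. Include CyaA alone, a secretion mutant and, ideally, a known substrate. Confirm hits in bees, since cultured cells may not trigger secretion.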